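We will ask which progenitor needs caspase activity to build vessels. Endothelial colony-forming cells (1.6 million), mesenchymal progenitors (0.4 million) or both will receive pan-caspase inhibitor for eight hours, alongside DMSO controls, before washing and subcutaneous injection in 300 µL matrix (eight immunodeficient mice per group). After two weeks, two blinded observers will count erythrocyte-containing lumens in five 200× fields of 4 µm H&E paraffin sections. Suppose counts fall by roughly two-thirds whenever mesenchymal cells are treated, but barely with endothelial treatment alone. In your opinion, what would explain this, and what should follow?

The natural reading is that mesenchymal progenitors need caspase activity to support perfused vessel formation, plausibly as pericyte-like partners.

Could treated cells instead carry inhibitor into the plug and impair their endothelial neighbours? Washing makes that unlikely, and directly treating the endothelial cells, which are four times as numerous, barely matters. DMSO controls cover the solvent, and blinded counts should readily resolve a two-thirds fall.

The reading therefore holds: the mesenchymal cells are the sensitive partner, although a single pretreatment cannot exclude a later endothelial requirement. Next, knock down candidate caspases in the mesenchymal cells, and stain for human CD31 and perivascular markers to establish vessel origin and mural coverage.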